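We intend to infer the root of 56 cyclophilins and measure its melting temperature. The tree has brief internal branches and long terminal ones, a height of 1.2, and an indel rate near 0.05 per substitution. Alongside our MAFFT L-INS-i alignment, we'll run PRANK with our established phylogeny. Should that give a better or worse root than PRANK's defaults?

It's fair to ask, since an input that helps a program overall can still harm the single result you want. With this sort of family, the true guide tree can impair the oldest ancestors while improving the rest.

That unexplained reversal depends on the aligner, however. It affects PAGAN and Clustal Omega, and your tree is going to PRANK, which benefits at the root as well as elsewhere.

Expect a modestly better root than the defaults would give, though probably not as good as your MAFFT one, bearing in mind that these rankings come from simulation. Supply the tree as planned, and reconstruct on it from both untrimmed alignments.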